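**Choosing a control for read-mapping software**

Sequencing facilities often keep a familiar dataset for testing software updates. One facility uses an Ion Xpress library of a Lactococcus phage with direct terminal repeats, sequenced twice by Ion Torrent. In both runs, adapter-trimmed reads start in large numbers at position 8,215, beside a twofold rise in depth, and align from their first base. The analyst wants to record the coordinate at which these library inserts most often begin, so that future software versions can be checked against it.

The meaning of a read-start peak depends on which molecule is being described. Caution is needed when the peak stands in for the end of a phage chromosome. Terminal DNA may be poorly represented in an Ion Torrent library, leaving a reproducible peak some 75 bp inside the real terminus. A claim about the chromosome therefore calls for run-off Sanger sequencing of virion DNA.

This analyst, however, is describing the library inserts themselves. The first base after the adapter is a direct observation of where an insert begins, and DNA that never entered the library has no bearing on that quantity.

The ordinary count is sufficient. Tally the first aligned base of each read in its direction of sequencing, keeping the strands separate and retaining reads with identical starts. Take the position with the highest count beside the rise in depth. Here the analyst records 8,215 as the most frequent insert start, along with the reference version and the trimming and mapping settings. No added margin or further sequencing is required.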